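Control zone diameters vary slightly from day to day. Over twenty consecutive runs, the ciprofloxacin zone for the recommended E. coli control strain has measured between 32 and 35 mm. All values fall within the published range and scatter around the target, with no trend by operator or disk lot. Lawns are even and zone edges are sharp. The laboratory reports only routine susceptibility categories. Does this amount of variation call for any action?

No action is needed. A 3 mm spread over twenty runs, within range and centred on the target, is normal for disk diffusion. Small differences in inoculum, agar depth and reading easily account for it, especially with zones this large.

Carry on reporting and plotting your QC as usual. Investigate if results fall out of range, drift steadily, sit persistently on one side of the target or shift with a new lot of disks or agar.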